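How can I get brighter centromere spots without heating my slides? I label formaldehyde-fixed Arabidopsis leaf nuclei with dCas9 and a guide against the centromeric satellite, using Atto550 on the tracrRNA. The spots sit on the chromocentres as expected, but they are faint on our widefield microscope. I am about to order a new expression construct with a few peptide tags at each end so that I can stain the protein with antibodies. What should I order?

Best answer: Order six ALFA tags on each end of dCas9, with five-residue glycine-serine linkers between copies and a C-terminal histidine tag.

Three per end sounds safer, but costs about half the signal. With two antibody layers, brightness rises almost proportionally from three tags to twelve in total. Stop there, since twelve per end labels more weakly and raises background. Short linkers add nothing measurable, so they cannot rescue a small array.

After binding the complex, wash, post-fix and block. Apply minibody (anti-ALFA nanobody fused to rabbit Fc) at 1:500 in 1% BSA/PBS, then Alexa 488 anti-rabbit at 1:100. Give each an hour at 37°C in a humid chamber, followed by three five-minute PBS washes. Dehydrate, air-dry and mount with DAPI. Directly labelled nanobody shows no obvious gain with up to six tags, so keep both layers.

The evidence is limited to an abundant plant repeat, and this layout is not a proven optimum. Check that green spots coincide with your red ones, and titrate the antibodies against a no-guide slide.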